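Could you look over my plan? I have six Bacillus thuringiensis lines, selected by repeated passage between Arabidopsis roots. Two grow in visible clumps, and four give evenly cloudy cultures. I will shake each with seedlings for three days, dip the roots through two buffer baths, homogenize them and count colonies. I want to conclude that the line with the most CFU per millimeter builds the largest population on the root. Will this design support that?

As it stands, it supports a ranking for firm attachment. Aggregating B. thuringiensis can lose most of its thick root biofilm during transfer and washing, so your two clumping lines will probably rank too low for total population.

Replace the baths with one gentle, identical rinse in fresh medium, and keep the fluid. Start with a clumping and a non-clumping line side by side. Image the roots before lifting and after rinsing, and add any clumps shed during lifting to the rinse. Disperse and plate roots and rinse separately, checking under the microscope that clumps and chains have broken up, since they also lower CFU.

Plate the culture liquid too. Multiply its CFU per milliliter by the volume carried over with the seedling, and subtract that from the total rinse count. Now compare the share each line lost.

If the clumping line loses much more and adding it back changes the order, handling is biasing your comparison. In that case, try ranking all six on root plus corrected rinse counts before naming a winner.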